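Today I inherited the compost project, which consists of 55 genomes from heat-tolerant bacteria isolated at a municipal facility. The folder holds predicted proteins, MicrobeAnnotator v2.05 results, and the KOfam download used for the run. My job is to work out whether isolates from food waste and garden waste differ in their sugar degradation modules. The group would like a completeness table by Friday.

The natural first move would be to feed the existing KEGG Ortholog (KO) lists into a completeness script. But what did a match have to pass to get listed? If its profile has no bit score threshold, this version lets it through at any score. I could be counting noise as pathway steps.

So my priority is to pull the thresholdless KOs from that download's metadata and drop them everywhere. Could I just filter by e-value? That might still admit superfamily relatives doing different chemistry. For any I need, I'll score the profile's founding sequences and treat their minimum as the pass mark. Failing that, I'll enter "unassessed" for the modules involved.

I could also be missing divergent enzymes. I'll keep the normal passing calls, repeat the search unfiltered, and revisit the unlabeled proteins. Hits qualify at half the threshold or better, with an e-value no higher than 1e-5. If they name competing KOs, the protein stays unlabeled. If they name just one, I'll take it.

Then I'll recompute from each protein's accepted hit with the smallest e-value and see which modules moved.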